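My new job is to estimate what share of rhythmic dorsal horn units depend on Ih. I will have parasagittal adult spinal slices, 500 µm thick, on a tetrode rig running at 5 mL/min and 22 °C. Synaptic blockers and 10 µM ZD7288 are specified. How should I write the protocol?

I have to choose when to stop waiting. If I copy that from a faster system, whatever responds slowly will vanish from my tally. Phage selections lose rare sugar-binding proteins that way, by ending after the usual few rounds, before gradual enrichment makes them findable.

For me, the tempting shortcut is the 10–20 minutes used in thin, warm slices. Cells firing on leftover Ih would push my estimate down.

In tissue like mine, near-complete block can take 70–90 minutes, though the evidence is slim. I will write in ten minutes of baseline, 30 of synaptic blockers, then 90 with ZD7288 added, scoring the last five. First, I will voltage-clamp a few cells at matching depth, temperature and flow, and adjust that exposure to when the current is essentially gone.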